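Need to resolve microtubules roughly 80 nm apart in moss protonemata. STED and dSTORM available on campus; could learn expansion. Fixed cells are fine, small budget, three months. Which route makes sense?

I'd start with STED. A well-aligned system with a 775 nm depletion laser typically gives 40 to 60 nm resolution, enough for 80 nm spacing, and its optical sectioning helps in these thick cells. It also needs the least method development.

Use an established moss tubulin protocol, with aldehyde fixation in a microtubule-stabilizing buffer and mild wall digestion. Stain with anti-tubulin and a STAR RED or STAR 635P secondary, ideally a Fab or nanobody, since whole antibodies widen microtubules to about 50 to 60 nm. Keep the filaments against a #1.5H coverslip, use pixels around 20 nm, and start with cortical microtubules.

The main obstacle is chlorophyll, which fluoresces in the far red and can absorb the depletion light and cause damage. Test an unstained sample in your first session. Cold methanol after fixation extracts much of the pigment, and chloroplast-poor caulonemata are easier to image.

Allow about four weeks to get line profiles with two clear peaks. If staining is good but resolution falls short, try fourfold expansion, which turns 80 nm into about 320 nm, resolvable by confocal and comfortably by STED. Reagents are cheap, but wall digestion and distortion checks will take weeks. I'd choose dSTORM only for microtubules right next to the coverslip, where background is manageable. Even there, the wall restricts TIRF, so you may need far less secondary than for STED to limit haze and overlapping blinks. That doesn't help in every plant preparation, so check with a dilution series, stopping before the filaments develop gaps.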